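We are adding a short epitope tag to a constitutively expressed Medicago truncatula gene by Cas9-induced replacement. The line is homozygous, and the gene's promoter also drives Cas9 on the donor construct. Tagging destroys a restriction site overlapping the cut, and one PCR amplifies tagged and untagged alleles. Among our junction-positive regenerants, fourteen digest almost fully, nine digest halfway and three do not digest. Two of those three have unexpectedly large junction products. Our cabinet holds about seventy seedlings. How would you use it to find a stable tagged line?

I would raise six families of about twelve, from all three nondigesting plants and three of the halfway group.

Before sowing, confirm that untransformed DNA gives a completely digestible product, and map your junction primers against the whole construct. Its promoter copy means that rearranged donor can produce a perfect junction at an unrelated locus. Together with indels or chimerism, that makes a halfway plant look like a tagged heterozygote when it may transmit no replacement.

A plant with no digestible copies probably experienced intense cutting early in development, giving replacement its best chance of entering the germline. Large junctions should not disqualify it, because one end may have been repaired by end joining. Evidence for this priority is limited, and both alleles could just carry indels.

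After selfing, identify junction-positive seedlings that fail an original-allele PCR. Sequence their spanning products to establish that only the tagged allele is present and that its reading frame is intact. Finish with a DNA blot and long-range PCR covering both ends.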